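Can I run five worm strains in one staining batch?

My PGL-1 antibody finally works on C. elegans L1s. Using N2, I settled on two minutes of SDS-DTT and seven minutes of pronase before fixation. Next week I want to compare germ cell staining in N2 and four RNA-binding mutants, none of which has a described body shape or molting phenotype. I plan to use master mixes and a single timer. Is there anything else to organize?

Those seven minutes were worked out on N2 alone, and they sit at the fast end of the range. Other strains can take two to four times as long despite having no described cuticle phenotype. Nobody knows why. With one timer, a slow mutant could exclude antibody and seem to have lost PGL-1, while extending everyone's incubation could disintegrate N2.

Keep the master mixes, but put a dissecting microscope beside your rack and stagger the starts. Match the pellet sizes, and have 900 µL of serum-supplemented L-15 ready for each tube. While digesting and needling, spot 1–2 µL from every sample onto a slide at intervals of a few minutes. Add the medium as soon as that sample shows a rise in worm pieces and tiny loose cells. Note when this happened, then wash and fix.

Include an antibody to a somatic nuclear antigen to confirm access. An occasional strain holds together even at 30 minutes, and a negative from it is uninterpretable. The quoted times are bench experience from a single group, so rehearse with all four mutants this week.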